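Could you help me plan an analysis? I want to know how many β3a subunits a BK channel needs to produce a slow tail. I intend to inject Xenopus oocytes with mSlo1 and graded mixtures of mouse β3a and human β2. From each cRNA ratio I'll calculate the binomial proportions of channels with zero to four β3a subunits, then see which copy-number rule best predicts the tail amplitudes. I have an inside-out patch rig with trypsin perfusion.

Your copy number depends on the probability you put into that binomial, and the cRNA fraction is the wrong one. In oocytes, human β2 outcompetes mouse β3a by roughly sixfold per unit injected. Tails that are small because β3a is scarce could persuade you that a channel needs more copies than it does.

Establish composition first. Using one oocyte batch and the same stocks, fix β2:α at 1:1 by weight and supply β3a at 4, 8, 12 and 24 times the β2 dose. Add groups with each β subunit alone to obtain their digestion time constants.

In every patch, record the slow tail, then follow trypsin removal of inactivation to completion. Normalize the initial tail to the fully digested outward current.

Next, express the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are your β2 and β3a doses. Fit the digestion curves from all mixtures together with one advantage factor s, doing this for both random mixing and segregation to check your binomial assumption. Then test your copy-number rules using 1 − p as the β3a fraction.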